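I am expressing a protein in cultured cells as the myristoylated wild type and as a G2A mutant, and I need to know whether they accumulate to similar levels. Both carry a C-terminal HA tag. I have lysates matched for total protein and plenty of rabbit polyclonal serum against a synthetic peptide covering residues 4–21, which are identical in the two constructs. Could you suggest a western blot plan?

Make the comparison with anti-HA. Your serum may show a weak or absent wild-type band even if both proteins are equally abundant. Antibodies raised against an unmodified peptide can be almost blind when myristate sits nearby, despite SDS, a polyclonal response and an immunogen that omits Gly2.

The evidence comes from one antiserum, so check yours. Run dilutions of both lysates on duplicate blots and divide serum signal by HA signal within the linear range. A lower ratio for wild type means the serum underreports it.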